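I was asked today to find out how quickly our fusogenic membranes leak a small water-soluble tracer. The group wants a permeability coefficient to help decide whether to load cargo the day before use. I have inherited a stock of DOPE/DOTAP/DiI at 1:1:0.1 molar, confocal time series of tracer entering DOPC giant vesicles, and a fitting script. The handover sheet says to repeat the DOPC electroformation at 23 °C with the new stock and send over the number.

A rushed coefficient would describe the wrong objects. At 23 °C this stock should give essentially no usable giant vesicles. If I forced out a few multivesicular clumps with a stronger field, their extra membranes could make the formulation seem tighter than it is.

I have to count DiI as a building material here, since it is almost 5 mol%. The full mixture is lamellar near 4 °C but can form connections between bilayers by 20 °C. Swelling presumably needs separable layers, so melted chains are not enough. My procedure will be as follows.

1. I will spread about 15 µL of 1 mg/mL lipid in chloroform on nitrogen-plasma-cleaned ITO, then vacuum-dry it for 15 minutes.
2. I will fit a 1 mm spacer and fill with 150 mM sucrose.
3. Most importantly, I will keep the chamber itself at 3 ± 1 °C throughout three hours of swelling.
4. I will increase the amplitude from our DOPC setting over several cold batches, checking that the vesicles remain large enough to measure.
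5. I will treat the viewing glass with 1 mg/mL avidin for 10 minutes and rinse.
6. I will transfer into osmotically matched glucose, wait 30 minutes at 20 °C, and select settled, single-walled vesicles. Bright fluid patches or a lack of flickering will not disqualify them. If none settle, I will check the swelling temperature first.
7. I will add tracer without changing the osmolarity and fit the inside-to-outside intensity ratio to 1 − exp(−kt). For a sphere of radius R, permeability is P = kR/3.

The nonlamellar structures appear metastable, so every batch gets the same temperature history. The mechanism behind the cold step is inferred, but I can check its benefit by running one otherwise identical chamber on the bench.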